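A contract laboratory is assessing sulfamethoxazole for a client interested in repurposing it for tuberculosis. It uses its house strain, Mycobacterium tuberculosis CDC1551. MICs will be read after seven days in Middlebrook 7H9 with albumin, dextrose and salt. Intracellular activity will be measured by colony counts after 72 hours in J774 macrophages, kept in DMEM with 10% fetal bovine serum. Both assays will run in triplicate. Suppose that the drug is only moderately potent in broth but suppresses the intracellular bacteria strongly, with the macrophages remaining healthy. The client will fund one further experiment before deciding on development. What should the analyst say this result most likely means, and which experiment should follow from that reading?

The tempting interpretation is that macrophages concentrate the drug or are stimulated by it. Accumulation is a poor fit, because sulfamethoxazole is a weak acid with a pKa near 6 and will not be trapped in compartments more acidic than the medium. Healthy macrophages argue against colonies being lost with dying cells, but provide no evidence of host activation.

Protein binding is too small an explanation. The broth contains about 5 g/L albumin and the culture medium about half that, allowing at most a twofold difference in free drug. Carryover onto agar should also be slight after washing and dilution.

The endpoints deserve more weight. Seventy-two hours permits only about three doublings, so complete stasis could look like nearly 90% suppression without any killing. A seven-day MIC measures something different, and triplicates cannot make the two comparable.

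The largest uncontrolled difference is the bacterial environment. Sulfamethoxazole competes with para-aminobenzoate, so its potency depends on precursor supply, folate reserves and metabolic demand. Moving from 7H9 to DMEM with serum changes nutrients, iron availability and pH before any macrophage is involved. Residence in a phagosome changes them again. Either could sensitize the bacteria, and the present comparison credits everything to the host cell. None of this establishes that other tuberculosis strains would be sensitized in the same way, which is what the client needs to know. Could the change of environment be exposing a weakness peculiar to the house strain? With one isolate the data cannot say, and general principles give no reason to distrust this one.

The missing fact comes only from experiments, so far limited, on CDC1551: its B12-dependent methionine synthase, MetH, is defective. In 7H9, which lacks B12, it relies on the alternative enzyme, MetE. Serum and host cells appear to supply enough B12 to repress MetE, leaving folate stuck in its methylated form and making sulfonamides far more potent. Strains with intact MetH largely escape this. Adding B12 to broth would reveal the effect, and would do so with a single endpoint and no host cell to confuse matters.

The analyst should say that the strong intracellular result is probably specific to MetH-defective strains. Fund one MIC comparison of CDC1551 and H37Rv, each with and without B12, expecting a large drop only in CDC1551. Include drug-free wells throughout, since B12 alone may slow that strain.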